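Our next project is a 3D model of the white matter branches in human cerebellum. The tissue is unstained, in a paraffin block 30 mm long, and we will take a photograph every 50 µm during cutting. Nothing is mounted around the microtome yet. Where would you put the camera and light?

Whenever you can see into a specimen, it is tempting to image only the shine on its face. Shine, however, mostly records workmanship, and probably washes out differences in composition. With wax, a face-on camera superimposes deeper folia, but exact Brewster lighting trades that for knife lines in which your thin branches could be lost.

Aim for just off that geometry. With the block's long axis horizontal, put the camera and a broad, even light to either side, about 57° from normal, and set a polarizer to pass the s-polarized reflection. Expose cortex and white matter, then lift the light a few degrees and point it down, touching nothing else. Contrast returns, but too much lift lets buried folia show. Compare several positions on that face and fix the clearest with negligible show-through, accepting some lines. Recognise the white matter by its branching, since the lift can invert the brightness order.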